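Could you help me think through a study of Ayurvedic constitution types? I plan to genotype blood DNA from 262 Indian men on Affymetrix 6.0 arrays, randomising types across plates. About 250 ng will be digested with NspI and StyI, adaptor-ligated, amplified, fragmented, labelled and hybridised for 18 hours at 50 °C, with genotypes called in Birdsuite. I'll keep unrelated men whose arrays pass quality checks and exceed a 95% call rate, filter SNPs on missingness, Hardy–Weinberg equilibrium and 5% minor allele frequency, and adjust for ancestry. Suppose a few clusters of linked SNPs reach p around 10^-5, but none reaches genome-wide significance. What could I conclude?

I'll start by following the DNA. While the blood waits for extraction, its cells may become stressed and change their gene expression, but their inherited sequence stays the same. The DNA is then cut, ligated, copied, fragmented and held at 50 °C overnight. It loses its methylation pattern and long-range continuity, yet each amplified fragment still carries the allele I want to read.

Could degradation or uneven amplification distort that reading? Poor DNA can produce missing calls or lost heterozygotes, but to create a systematic association the errors would have to differ by constitution type. Randomised plates and the call-rate and Hardy–Weinberg filters make that unlikely. Several linked SNPs agreeing also argues against a single faulty probe, so I'd expect the genotypes to be sound.

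That agreement doesn't give me independent evidence of association, though, because linked SNPs travel together and share the same chance imbalances. If roughly 600,000 to 800,000 markers survive filtering, I expect about six to eight at p below 10^-5 per comparison with no real effects at all. Linkage will gather some into clusters, and comparing three types in several ways will add more.

I also have to ask what I could have missed. With at most about 87 men per type, assuming similar groups, I'd need an allelic odds ratio of roughly 3.5 to 4 at a fairly common allele for good genome-wide power. Effects of 1.1 to 1.5, more usual for complex traits, would almost always escape detection.

I would conclude that the study found no convincing association and that the clusters are about what chance predicts. It would argue against very large effects at well-covered common variants, while leaving a genetic contribution from smaller effects open. I'd report the clusters as unconfirmed candidates, with probably inflated effect sizes, to be tested in a larger independent sample.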